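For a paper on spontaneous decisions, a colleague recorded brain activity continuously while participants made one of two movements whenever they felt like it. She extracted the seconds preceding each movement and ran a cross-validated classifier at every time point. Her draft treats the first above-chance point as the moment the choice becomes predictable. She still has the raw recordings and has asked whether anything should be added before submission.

Most people would first add a label permutation test. It would confirm that her epochs differ, but leave prediction untested. She kept only stretches ending in movement, and slow activity that differs at their end will also differ earlier. Her onset could therefore reflect the signal's relaxation time alone.

I recommend replacing the main analysis. She should take past-only windows on a regular grid through all waits and label each by which movement, if any, follows within several horizons. With class frequencies untouched, she should calculate the held-out reduction in log loss over a model lacking brain activity, separately for choice and timing. Only successful horizons support her claim. Binning these windows by time to movement would bring the bias back.

The original figure can stay beside a proper null. She should simulate transitions fitted between her activity states, release movements from choice-associated states through an independent random gate at the observed rate, and decode identically. A matching ramp would leave early commitment unproven. These checks are data-hungry and unvalidated on recordings, so she should rehearse them on synthetic data.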